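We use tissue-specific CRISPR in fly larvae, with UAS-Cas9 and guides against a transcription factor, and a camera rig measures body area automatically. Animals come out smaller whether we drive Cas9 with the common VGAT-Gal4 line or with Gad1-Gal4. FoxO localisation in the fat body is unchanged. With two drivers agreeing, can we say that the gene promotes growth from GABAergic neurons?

Test the insulin-producing cells first by editing with Ilp2-Gal4, then repeat the VGAT-Gal4 experiment with Ilp2-LexA and LexAop-Gal80 protecting them. Your drivers cover different, partly GABA-positive populations, and only VGAT-Gal4 includes these growth regulators, so equal areas can have separate causes. Unchanged FoxO does not clear them. Compare each sex with matched controls, where rescue would implicate these cells. This adaptation is unproven and early edits are permanent, so confirm that protected cells retain the protein. Reserve "GABAergic" for an intersection validated by GABA staining.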